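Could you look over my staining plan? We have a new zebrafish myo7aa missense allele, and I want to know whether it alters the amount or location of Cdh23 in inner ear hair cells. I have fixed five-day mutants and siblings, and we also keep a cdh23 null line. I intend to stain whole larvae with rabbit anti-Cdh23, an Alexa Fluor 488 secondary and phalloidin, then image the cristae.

Add an amplified set. Your secondary could label bundles in both genotypes yet miss cell-body Cdh23 even in siblings, hiding any depletion there.

Follow the primary with biotinylated anti-rabbit (1:250, overnight at 4°C), then avidin-biotin-peroxidase complex for 25 minutes, then fluorescent tyramide (1:50) for about 20 minutes, with washes throughout. Pilot on wild type until cell bodies stand out while the reaction is still rising, and use that timing for everyone. Your nulls should lose the cytoplasmic signal. Score cell bodies from this set, without quoting fold changes, and bundles from your planned stain.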